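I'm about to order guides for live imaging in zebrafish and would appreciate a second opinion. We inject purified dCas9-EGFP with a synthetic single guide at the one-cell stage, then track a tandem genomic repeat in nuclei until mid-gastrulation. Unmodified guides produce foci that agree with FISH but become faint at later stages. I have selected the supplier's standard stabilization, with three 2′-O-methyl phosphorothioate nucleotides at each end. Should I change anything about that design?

Your design is sensible, so order it with both ends protected.

The choice of end becomes a concern with Cas13 guides used for RNA imaging. One terminus of those guides is the direct repeat that the protein recognizes, and a dye there can destroy labeling, so their modifications are confined to the spacer end. Your protein is dCas9. Its single guide ends in a short tail beyond the scaffold hairpins, and it routinely tolerates this chemistry at both termini. Leaving one end bare would only give up protection against exonucleases.

1. Request the three modified nucleotides at each end, keeping the spacer that you have already validated.
2. Preassemble the complex and inject it at your established dose.
3. Include unmodified and non-targeting guides in siblings from the same clutch.
4. Measure focus intensity against nuclear background at early and late stages with identical settings, and confirm the foci by DNA FISH.

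If late foci remain faint, look next at photobleaching and dilution of the complex as cells divide.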